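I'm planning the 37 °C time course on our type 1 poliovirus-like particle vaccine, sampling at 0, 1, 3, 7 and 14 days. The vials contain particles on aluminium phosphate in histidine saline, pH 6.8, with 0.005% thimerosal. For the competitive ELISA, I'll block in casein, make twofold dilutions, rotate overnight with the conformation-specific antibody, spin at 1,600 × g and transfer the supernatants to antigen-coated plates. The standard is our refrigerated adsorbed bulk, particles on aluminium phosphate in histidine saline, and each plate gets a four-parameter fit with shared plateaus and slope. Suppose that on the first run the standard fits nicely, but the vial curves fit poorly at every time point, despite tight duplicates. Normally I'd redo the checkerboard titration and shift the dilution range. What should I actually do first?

Tight duplicates make random pipetting error unlikely, and a well-behaved standard suggests that the antibody and coating concentrations are workable. A misplaced dilution range could leave a plateau poorly defined, but a sample that merely contains less of the same antigen should still follow the shared curve, shifted sideways. Systematic misfit suggests a different shape, which a new checkerboard would not explain.

Heat damage cannot be the whole cause, because day 0 also fails. Aluminium phosphate could trap antibody or sediment incompletely, but the standard contains the same adjuvant and buffer and undergoes the same spin. The stated difference is thimerosal, which is present only in the vials.

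The particles have been in contact with that thiol-reactive mercurial since formulation, and thimerosal is known to damage poliovirus antigenicity. An altered epitope could bind antibody more weakly and change the slope or plateau, even before incubation at 37 °C. There is also a second route. Thimerosal accompanies the antibody overnight, stays in the supernatant during the spin, and then reaches the antigen coating the plate. Because it is diluted along with the sample, any interference would vary along the curve. Either route is plausible, but neither is demonstrated, and they have different consequences, since one means a damaged vaccine and the other a misleading assay.

The first step should be a thimerosal comparison at the existing assay settings. Run untreated bulk, bulk preincubated cold for several days with 0.005% thimerosal, bulk spiked just before dilution, and particle-free adjuvant buffer containing thimerosal, alongside a day 0 vial, and fit each curve independently. A signal change without particles would indicate assay interference, while distortion that grows with preincubation would indicate particle damage. If neither appears, attention should move to filling and handling. Thimerosal is the leading suspect with moderate confidence, and no potencies from the shared fit should be reported until this comparison is read.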